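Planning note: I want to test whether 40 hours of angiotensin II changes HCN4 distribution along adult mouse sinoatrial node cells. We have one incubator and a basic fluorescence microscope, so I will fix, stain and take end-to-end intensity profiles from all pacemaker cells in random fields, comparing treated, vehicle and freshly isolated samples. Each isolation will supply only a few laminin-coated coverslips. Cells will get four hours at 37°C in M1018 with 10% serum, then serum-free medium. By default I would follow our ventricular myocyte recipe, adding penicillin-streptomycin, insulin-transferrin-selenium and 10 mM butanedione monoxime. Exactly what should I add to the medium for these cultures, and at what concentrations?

The measurement is a profile along a cell, so the medium must preserve shape as well as survival for 40 hours. Antibiotics and insulin-transferrin-selenium are routine and shared with the vehicle arm, and serum withdrawal limits spreading and fibroblast growth. None is a likely cause of failure.

The contraction inhibitor matters more. Ventricular myocytes are quiescent in culture, whereas sinoatrial cells beat spontaneously and readily shorten and round up, so omitting an inhibitor is unattractive. Butanedione monoxime, however, is a weak myosin inhibitor that also affects ion channels and phosphorylation at 10 mM. Its success with ventricular rods does not establish that it will keep nodal cells elongated. If they round up, HCN4 staining could remain bright while end-to-end position loses its meaning. Fresh samples would expose that failure without repairing it, and a few coverslips leave little room to select the remaining spindles, which would also bias the comparison.

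Blebbistatin inhibits myosin more potently and selectively. My recollection is that it also preserves cultured mouse nodal cell shape better, though results differ between labs, and the choice and dose rest partly on that memory. Its fluorescence and blue-light toxicity are drawbacks in live imaging, but these cells will be fixed, permeabilized and washed before illumination. Either inhibitor could mask an angiotensin effect that depends on contraction, so the result will apply to arrested cells.

Loss of usable cell shape is a serious enough risk to replace butanedione monoxime. Supplement serum-free M1018 with 10 µM (S)-(−)-blebbistatin, 100 U/mL penicillin, 100 µg/mL streptomycin, 10 µg/mL insulin, 5.5 µg/mL transferrin and 5 ng/mL sodium selenite, plus 100 nM angiotensin II or vehicle, with matched DMSO. Include the blebbistatin during the four-hour serum plating step as well, and keep the cultures protected from light.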